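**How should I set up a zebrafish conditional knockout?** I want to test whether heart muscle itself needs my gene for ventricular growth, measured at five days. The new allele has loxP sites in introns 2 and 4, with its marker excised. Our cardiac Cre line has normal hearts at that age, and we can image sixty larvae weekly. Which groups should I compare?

**Best answer:** Most people would raise Cre toxicity, but your driver's normal hearts make that unlikely.

I'd look at the insertions, which are present even where they do no intended work. A component's mere presence can be mistaken for its activity. In test tubes, a ubiquitin-carrying protein can promote a truncated ligase's reaction, for unknown reasons, even when unable to carry anything. Your uncut loxP sites might likewise impair the whole larva, and you'd wrongly blame a small ventricle on cardiac deletion.

In mice, an intronic, cassette-free floxed allele can approach a null without Cre or a significant qPCR change. In fish, treat that as a suspicion to test. Cross Cre;fl/+ with fl/+, and measure both fl/+ and fl/fl siblings with and without Cre. Stain their hearts for the protein too. Assign the whole defect to heart muscle only if Cre-negative homozygotes have normal protein and ventricles.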